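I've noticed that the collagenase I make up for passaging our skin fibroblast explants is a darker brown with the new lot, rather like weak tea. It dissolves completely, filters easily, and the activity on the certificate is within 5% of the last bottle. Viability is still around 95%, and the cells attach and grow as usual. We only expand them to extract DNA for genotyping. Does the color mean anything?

No, the color means nothing that matters here. Crude collagenase is a partly purified bacterial culture product, and lots range from pale tan to dark brown depending on how much pigment carries through from manufacture. The shade isn't a guide to activity.

Yours dissolves cleanly, has matching certified activity and leaves the cells healthy, so keep using it at the same concentration and incubation time. It won't affect the genotyping, since the pigment is washed away long before you extract DNA. Just jot down the lot number with a note that it makes a darker solution, so nobody throws out good aliquots thinking they've spoiled.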